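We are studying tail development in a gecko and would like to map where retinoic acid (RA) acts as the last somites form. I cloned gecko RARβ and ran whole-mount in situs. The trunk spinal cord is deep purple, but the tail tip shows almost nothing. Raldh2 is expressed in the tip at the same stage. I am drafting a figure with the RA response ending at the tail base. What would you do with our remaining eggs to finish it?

Use them to test your readout in the tip before drawing that boundary. Purple spinal cord cannot establish that RARβ is sensitive elsewhere. In late chick tailbuds it stays weak during active signalling, which Crabp2 reveals. Those genes use different response elements, DR5 and DR1/DR2 respectively.

1. Clone gecko Crabp2, distinguishing it from Crabp1, and compare both targets on tip sections. Add Cyp26a to locate degradation.
2. Culture matched tips with vehicle, RAR and RXR antagonists, disulfiram, or all-trans RA. Start from the chick doses of 5 µM, 1-10 µM and 100 nM respectively for 24 hours, checking tissue health.
3. Develop the stains together and keep whichever target fades in the tip when signalling is blocked. If eggs are scarce, drop the added-RA group, since induction cannot prove normal dependence.

The chick evidence is qualitative and may not transfer. Raldh2 alone will not settle matters either, as the mouse tailbud expresses it but apparently makes no RA. If neither target passes, label the tip as unresolved.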